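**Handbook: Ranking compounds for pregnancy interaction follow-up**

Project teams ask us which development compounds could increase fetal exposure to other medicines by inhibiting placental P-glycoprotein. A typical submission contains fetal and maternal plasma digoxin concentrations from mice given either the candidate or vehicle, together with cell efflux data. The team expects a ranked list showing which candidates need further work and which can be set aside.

1. **Clear no candidate on unchanged digoxin ratios.** Gap junctions connect the mouse placenta's two syncytial layers and apparently carry this slim, poorly permeable drug past the P-gp between them. Even complete inhibition can go unnoticed, whatever the cell data show.

2. **Retest with paclitaxel.** Its bulk and lipophilicity favour the membrane route that P-gp guards. Start near 3 µg/h subcutaneously for 48 hours, ending on day 17.5. Verify a plateau so that transfer speed does not distort the ranking.

3. **Quantify down to 0.2 ng/mL.** Control fetal plasma holds only a few percent of the maternal concentration.

4. **Dialyse both plasmas from every group.** Multiply total ratios by the fetal-to-maternal ratio of unbound fractions, because altered binding can imitate inhibition.

5. **Rank by fold increase over vehicle.** Include knockouts with and without the candidate where possible, since other transporters may contribute and the junctional explanation is unproven.

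6. **Label the ranking as mouse-specific.** Human placenta has one syncytial layer and much less P-gp at term.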